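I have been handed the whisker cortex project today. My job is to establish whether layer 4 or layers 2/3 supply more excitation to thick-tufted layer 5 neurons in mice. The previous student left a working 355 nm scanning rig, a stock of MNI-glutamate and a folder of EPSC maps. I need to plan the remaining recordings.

The obvious move is to sum EPSCs by layer at chloride reversal. But each flash also fires parvalbumin interneurons, which seem to stop excitatory neighbors from spiking. I could be missing roughly a third of the input, unevenly across layers, and clamping cannot recover it. GABA-A blockers would make the slices epileptiform.

I will express halorhodopsin in PV-Cre mice and map each cell with and without 593 nm light, running from 7 ms before each flash to 60 ms afterward. Silenced maps will be my better estimate. Since the evidence is thin, I will measure each layer's silenced-to-control ratio myself.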